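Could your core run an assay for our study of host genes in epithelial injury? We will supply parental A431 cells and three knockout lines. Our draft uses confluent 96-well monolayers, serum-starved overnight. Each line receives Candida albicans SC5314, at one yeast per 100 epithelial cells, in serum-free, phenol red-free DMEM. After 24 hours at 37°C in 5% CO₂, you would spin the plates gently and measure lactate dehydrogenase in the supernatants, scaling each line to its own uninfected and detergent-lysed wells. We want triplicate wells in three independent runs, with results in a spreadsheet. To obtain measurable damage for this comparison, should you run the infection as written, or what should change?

Supernatant lactate dehydrogenase reports loss of membrane integrity, so the main issue is whether so few yeast can injure enough cells to rise above background. One per hundred would be too sparse for an assay lasting a few hours. Here, however, a few hundred yeast per well have a full day to grow. SC5314 germinates readily in DMEM at 37°C with CO₂, without needing serum, and its branching hyphae extend across and invade many cells. The starting ratio therefore greatly understates the eventual exposure. A much heavier inoculum could push every line towards maximal lysis and compress the differences you want.

I also considered whether A431 cells would deteriorate without serum and obscure the infection signal. Confluent monolayers should tolerate this period, and your uninfected wells measure any spontaneous leakage separately for each knockout. Omitting serum removes a source of background enzyme, while omitting phenol red keeps the absorbance reading clean. The fungus itself should contribute little activity to this assay, and the gentle spin removes loose cells and hyphae.

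A knockout could change cell number or enzyme content, altering raw release without altering susceptibility. Scaling each line to its own uninfected and lysed wells deals with that. Some released enzyme will decay during incubation, but most injury should occur late, once hyphae are established, and buffered medium with a small inoculum limits early acidification. Counting variation among a few hundred yeast is only several percent, which triplicate wells and three independent runs can accommodate.

We should run the infection as written, at one yeast per 100 cells for 24 hours, with triplicate wells in three independent runs, and send you the normalised results in a spreadsheet. I am fairly confident this will give measurable damage for comparing the four lines.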